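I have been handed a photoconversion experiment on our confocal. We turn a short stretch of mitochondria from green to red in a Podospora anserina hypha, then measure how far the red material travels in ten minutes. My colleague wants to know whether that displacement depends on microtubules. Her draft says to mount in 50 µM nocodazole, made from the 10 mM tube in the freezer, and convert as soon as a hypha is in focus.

The dose worries me most. It is a budding yeast dose, and I am giving it only minutes to work. Podospora bundles can survive even 175 µM, and clearing them immediately takes about 350 µM. If they remain, they could carry the red mitochondria, and I would wrongly call the movement independent of microtubules.

I need a stronger stock first. Percent DMSO is 100 times the final concentration divided by the stock concentration, so the freezer tube would give 3.5%. I will make 10 mg/mL, or 33 mM, in DMSO, warming gently if necessary. Adding 10.5 µL per mL of final medium gives 350 µM and about 1.1% DMSO, which I will match in controls. I will dilute just before mounting and look for crystals.

Next I will mount a fluorescent-tubulin strain at 30, 45, 90, 175 and 350 µM, using the same kind of hyphae, mount and delay as in the real experiment. I want the lowest dose that clears bundles by the moment of conversion. The evidence for the high dose is thin, other labs' results are mixed, and a tubulin tag could alter sensitivity, so I must see clearance myself.

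Ideally I would image tubulin in each converted hypha, but my marker occupies both green and red. Unless I can add a third color, I will run tubulin mounts in parallel and state that limitation. Continued movement with no tubulin readout would tell me little.

I will score the fraction of hyphae showing displacement, the speed of the red front and the maximum length of the red zone over whole recordings, so pauses do not count as arrest.

If movement stops, toxicity is still possible. I will test recovery after washout, look for mitochondria following bundles in an untreated, conventionally labeled strain, and test actin separately with latrunculin B, starting at 25 µM and confirming filament loss.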